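Can a result be perfectly repeatable and still mislead? Take a drug that blocks the kinase S6K1 and lowers tubulin acetylation. You might infer that acetylation needs catalysis. But the drug also raises the kinase's own phosphorylation, perhaps removing a form that helps without catalysing anything. When one treatment changes two properties, repetition never separates them.

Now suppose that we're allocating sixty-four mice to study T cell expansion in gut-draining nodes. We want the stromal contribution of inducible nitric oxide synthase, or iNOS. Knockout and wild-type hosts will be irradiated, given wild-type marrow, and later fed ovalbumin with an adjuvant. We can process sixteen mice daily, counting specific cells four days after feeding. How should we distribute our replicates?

Notice that we too have a treatment with potentially two effects, and more animals would simply measure their sum more precisely. Our host preparation stands in for the drug, and altered recruitment for its overlooked action. Thirty-two mice per host type might convince us that iNOS drives division when the precursors merely never gathered.

After viral infection, irradiated iNOS-deficient hosts can fail to trap lymphocytes, though intact knockouts don't, and the apparent effect on expansion reverses. The evidence is slight, and whether gut immunisation behaves that way needs testing.

So spread the first animals across both chimeras and both unirradiated genotypes, immunised and unimmunised, with two of each per processing day. Estimate each type's node swelling against its own baseline, with confidence intervals. Commit the remaining mice to comparing specific counts only once trapping looks comparable.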